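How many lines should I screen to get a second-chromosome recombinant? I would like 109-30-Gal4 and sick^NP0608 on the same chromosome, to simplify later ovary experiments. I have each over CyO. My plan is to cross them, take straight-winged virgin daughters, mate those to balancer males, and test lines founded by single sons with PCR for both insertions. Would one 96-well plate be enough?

Your scheme stalls a generation before the PCR. The 109-30-Gal4 insertion lies in *sickie* (*sick*), and it fails to complement the lethal allele sick^NP0608. The daughters in which recombination must happen would have both copies of *sick* impaired. Instead of the usual third of adults, expect that class to be essentially missing. Even a rare fertile survivor would help little, because crossovers between two insertions in one gene are very infrequent.

The failure to complement was reported without progeny numbers, so check your own stocks if you like. Score n adults from a vial or two. If all are curly, the approximate 95% upper limit on the straight-winged frequency is 3/n.

I would drop the recombinant. If your aim is to reduce *sick* in follicle stem cells, cross 109-30-Gal4 to UAS-*sick* RNAi with temperature-sensitive Gal80. Raise the offspring at 18 °C and move adults to 29 °C to start knockdown. Put the same driver in your controls, and treat it as a *sick* mutant chromosome in future schemes.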